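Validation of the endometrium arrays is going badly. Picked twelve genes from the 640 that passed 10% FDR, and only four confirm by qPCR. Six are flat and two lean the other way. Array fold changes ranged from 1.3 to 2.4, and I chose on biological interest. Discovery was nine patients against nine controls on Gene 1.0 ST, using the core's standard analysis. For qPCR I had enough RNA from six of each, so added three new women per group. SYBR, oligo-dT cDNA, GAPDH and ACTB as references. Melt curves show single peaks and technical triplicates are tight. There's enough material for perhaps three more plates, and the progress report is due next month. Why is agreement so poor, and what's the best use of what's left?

Most likely you are testing small, overestimated effects with too little power. Discovery inflates fold changes, and nine women per group will often miss a true 1.3-fold difference. The 10% FDR also need not hold for a handpicked subset.

Next comes cycle phase or tissue composition, which can let three new women erase a difference. GAPDH and ACTB can also vary in endometrium. Finally, Gene ST arrays measure across the transcript, so your primers may detect different isoforms or sit too far upstream for oligo-dT cDNA.

Before using any RNA, plot qPCR against array values for the twelve shared women. Good agreement there points to sampling or the new patients. A common shift across genes suggests the references, while isolated failures suggest primer placement or low expression. Also ask the core whether scan date or cycle phase tracks with group, and reanalyze if so.

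Request an MA plot of the group means too, since even RMA can leave intensity-dependent skew that makes unchanged genes significant. If the bulk bends away from zero, have each array corrected with a lowess curve fitted to genes whose ranks are stable across all eighteen, and favor hits that survive retesting.

Use plate one to test other references, such as PPIA, YWHAZ and RPL13A, on your existing cDNA, then renormalize to the most stable pair. Spend the other two on three or four well-expressed genes near twofold, plus references, in duplicate, with random-primed cDNA and primers in the exons that changed.

Report all twelve genes with effect sizes and confidence intervals, showing original and new patients separately. Four confirmations is reasonable progress, and some flat results may simply be inconclusive.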